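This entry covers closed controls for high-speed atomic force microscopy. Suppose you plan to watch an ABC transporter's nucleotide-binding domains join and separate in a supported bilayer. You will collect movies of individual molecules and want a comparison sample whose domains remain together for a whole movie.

The customary choice is the catalytic glutamate-to-glutamine mutant, but it doesn't always lengthen closure. Tethered bovine MRP1 in detergent at room temperature gains nothing from it, so check your protein in its bilayer.

1. Image the mutant, vanadate-treated wild type and untrapped wild type with ligands present, because vanadate can fail too.
2. Measure the fraction closed, to eliminate mostly open candidates.
3. Time closures in movies lasting several untrapped dwells, because quick reclosing can resemble persistence.
4. Choose a candidate only if it clearly outlasts untrapped wild type and spans your movie.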